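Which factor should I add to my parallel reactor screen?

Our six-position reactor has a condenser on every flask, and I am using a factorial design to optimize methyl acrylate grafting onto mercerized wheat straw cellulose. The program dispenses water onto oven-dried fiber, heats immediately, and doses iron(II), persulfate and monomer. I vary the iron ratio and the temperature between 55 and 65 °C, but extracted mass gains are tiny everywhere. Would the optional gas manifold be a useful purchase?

Best answer: Add time in water as a factor first. Every position starts with dried fiber whose pores are probably still closed, which can flatten the whole screen.

Program 24 hours of gentle room-temperature stirring, with 0.5 g per 100 mL, before heating and dosing in the same water. Use equimolar iron and persulfate. The improvement can exceed tenfold, whereas excluding air is unlikely to help under condensers. This is unverified for your straw, so assign three flasks to soaking and three to immediate reaction before buying anything.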